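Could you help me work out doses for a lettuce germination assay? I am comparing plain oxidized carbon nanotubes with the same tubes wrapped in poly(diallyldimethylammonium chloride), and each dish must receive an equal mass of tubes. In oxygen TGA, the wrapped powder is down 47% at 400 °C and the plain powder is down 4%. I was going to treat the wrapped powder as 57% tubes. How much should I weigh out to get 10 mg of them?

Measure nitrogen before weighing anything, or you may overdose those dishes. Related coatings seem to make tubes burn early, which your plain control cannot show, and the polymer estimate can double or triple. Yours may behave differently, so check it as follows.

First, send well-washed, dry wrapped powder, plain tubes and your polymer's chloride salt for elemental analysis. Next, use their nitrogen percentages to find the polymer fraction, f = (N_wrapped − N_plain)/(N_polymer − N_plain). Finally, weigh out 10/(1 − f) mg. If f falls well short of 0.43, TGA probably counted tubes as wrapping.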